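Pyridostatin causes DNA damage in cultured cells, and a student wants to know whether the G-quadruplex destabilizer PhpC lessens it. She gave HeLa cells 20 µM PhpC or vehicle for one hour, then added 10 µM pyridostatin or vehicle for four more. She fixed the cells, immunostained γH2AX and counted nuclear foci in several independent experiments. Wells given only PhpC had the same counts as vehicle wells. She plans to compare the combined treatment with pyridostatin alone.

Each mean count is a background plus whatever the ligand adds. Call the vehicle background V and the PhpC background P, and let pyridostatin add d foci without PhpC and e foci with it. The ligand count is then L = V + d, and the combined count is PL = P + e. Subtracting gives

PL − L = (P − V) + (e − d).

The direct comparison therefore measures the change in the ligand's effect whenever the backgrounds agree. They can disagree when G-quadruplex foci are stained with azMultiTASQ in pre-extracted, fixed cells, because PhpC alone can raise those counts and conceal suppression.

Here the stain is for γH2AX, and P equals V. The first term vanishes, leaving PL − L = e − d, so her planned comparison is right.

She should calculate PL/L from the mean counts in each independent experiment, test the logarithms against zero, and report the geometric mean ratio with its confidence interval. A ratio reliably below one means that PhpC reduced the damage signal induced by pyridostatin.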